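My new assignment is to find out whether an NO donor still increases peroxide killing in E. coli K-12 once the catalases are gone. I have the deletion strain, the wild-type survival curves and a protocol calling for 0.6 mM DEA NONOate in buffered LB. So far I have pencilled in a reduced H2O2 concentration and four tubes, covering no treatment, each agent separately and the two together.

I need to reduce the donor too, because my 0.6 mM would probably make a real effect look absent. That dose excels in wild type by inhibiting catalase. The other route, respiratory blockade, is already saturated near 0.03 mM, and surplus NO shields cells from peroxide. I will therefore center the experiment on 0.06 mM donor with 0.5 mM H2O2, adding 0.15 and 0.6 mM donor, neighboring peroxide doses and single-agent controls. I will call catalase the only detectable target only if no pairing kills more than its separate treatments predict.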